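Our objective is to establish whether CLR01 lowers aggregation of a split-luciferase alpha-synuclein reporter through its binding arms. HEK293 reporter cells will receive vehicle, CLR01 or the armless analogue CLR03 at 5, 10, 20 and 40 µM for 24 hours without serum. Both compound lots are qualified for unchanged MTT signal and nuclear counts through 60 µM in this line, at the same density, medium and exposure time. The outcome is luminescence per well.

All four concentrations will enter the matched analysis. A separate, lower dose range for CLR03 is needed when the control damages cells and so depresses their signal, as it can above 16.7 µM in serum-free human fibroblasts. Here, both lots are already known to be tolerated beyond the top dose under the exact assay conditions, so that restriction does not apply.

We will subtract background, average technical replicates and express each condition as a fraction of its plate's vehicle signal. Specific inhibition at each concentration will be calculated as 1 minus the ratio of the CLR01 signal to the CLR03 signal.

Log signals will be modeled with terms for compound, concentration and their interaction, with independent run as a block. The four contrasts will be reported with confidence intervals and Holm-adjusted p-values, and both curves will be plotted relative to vehicle.

A dose-related reduction with CLR01 that CLR03 does not reproduce will be interpreted as dependent on the binding arms, including at 20 and 40 µM.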